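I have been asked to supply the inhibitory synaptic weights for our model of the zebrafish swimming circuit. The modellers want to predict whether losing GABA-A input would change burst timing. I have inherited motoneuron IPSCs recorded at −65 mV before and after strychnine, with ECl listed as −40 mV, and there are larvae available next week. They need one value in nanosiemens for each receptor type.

Dividing both currents by the nominal driving force could build a falsely weak GABA synapse into every simulation. Actual reversals may lie as much as 30 mV below the calculated one and differ by 10–15 mV, so −65 mV could conceal a component. I need fresh current-voltage curves from each neuron, with and without strychnine. The gabazine-sensitive remainder gives GABA, the difference gives glycine, and their slopes at one shared voltage give my weights. Evidence for such gaps is inconsistent, so I'll check where our curves cross zero and send those values too.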